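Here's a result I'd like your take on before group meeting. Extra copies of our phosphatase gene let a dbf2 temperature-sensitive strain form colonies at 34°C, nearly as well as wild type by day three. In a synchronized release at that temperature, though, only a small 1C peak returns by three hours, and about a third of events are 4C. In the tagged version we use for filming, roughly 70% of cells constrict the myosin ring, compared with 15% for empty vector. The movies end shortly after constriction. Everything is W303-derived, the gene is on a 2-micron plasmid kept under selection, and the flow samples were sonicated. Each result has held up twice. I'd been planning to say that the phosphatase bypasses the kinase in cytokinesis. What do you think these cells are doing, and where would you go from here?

I suspect many cells constrict, fail to finish septation or separation, and replicate again, with enough dividing to make colonies. I'd say "partially suppresses dbf2" for now.

First, repeat the flow after Zymolyase treatment of fixed cells, since sonication leaves shared septa intact. If 4C collapses, separation is defective; if cells stay joined, cytokinesis failed. Then film through rebudding with a membrane marker.

Also run flow and spots on the filming strain, and genotype BUD4 in both. Tags can alter septin stability, and W303's bud4 frameshift is often repaired for filming. Repair can prevent timely division even when constriction and growth are rescued. That varies by suppressor, so compare plasmid and empty vector with each allele, scoring those three outcomes separately.

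To claim bypass, test whether the plasmid supports a dbf2 dbf20 double deletion, since it could simply be helping residual Dbf2 or Dbf20.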